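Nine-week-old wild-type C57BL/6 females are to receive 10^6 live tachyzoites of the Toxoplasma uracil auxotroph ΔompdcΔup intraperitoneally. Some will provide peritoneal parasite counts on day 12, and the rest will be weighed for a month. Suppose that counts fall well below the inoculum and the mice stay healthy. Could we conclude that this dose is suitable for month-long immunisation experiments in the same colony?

**Model answer.** The plan depends on a weakened organism staying subdued, and residual activity can become substantial wherever it accumulates unchecked. This strain divides at about 1 µM uracil, far below the 32 µM needed by cps1-1. Probably fed by tissue uracil, it multiplies without reverting and kills Rag1−/− mice, so work in such hosts requires comparing its threshold with a tolerated strain's.

That expansion, however, requires a host that cannot contain it. These mice have intact immunity, under which this dose falls roughly fivefold by day 12. The conclusion concerns tolerance in the same genotype, at the same dose and by the same route. It is sound, and immunisation can proceed with routine monitoring.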